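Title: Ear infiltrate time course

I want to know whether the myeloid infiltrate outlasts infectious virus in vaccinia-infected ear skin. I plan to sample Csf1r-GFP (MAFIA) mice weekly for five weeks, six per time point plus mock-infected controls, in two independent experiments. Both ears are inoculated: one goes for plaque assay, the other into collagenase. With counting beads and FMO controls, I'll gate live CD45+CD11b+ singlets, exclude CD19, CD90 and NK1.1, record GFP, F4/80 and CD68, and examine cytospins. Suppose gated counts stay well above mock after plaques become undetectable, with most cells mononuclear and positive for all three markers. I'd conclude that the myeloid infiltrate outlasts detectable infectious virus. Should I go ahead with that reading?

The main question is whether these markers mean what you need them to mean in inflamed skin. Csf1r-GFP, F4/80 and CD68 do not cleanly separate macrophages from monocytes, dendritic cells or Langerhans cells, and granulocytes can express some of them too. That would undermine a claim about macrophages specifically, but all these cells are myeloid. The lymphocytes most likely to carry CD11b are removed by your CD19, CD90 and NK1.1 exclusion, while the cytospins give a check that does not depend on fluorescence.

Skin also has resident myeloid cells, and inoculation itself causes inflammation. Mock-infected ears account for both, and counting beads prevent a change in other populations from looking like a myeloid increase. Digestion may recover cells unevenly from scarred tissue, but poorer recovery would tend to shrink your difference. Local proliferation or continued recruitment could sustain the excess, which is compatible with your conclusion because you are not claiming that the same cells persist. The MAFIA transgene includes an inducible death switch, but it needs a dimerising drug that you are not giving.

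On the virus side, the measurements come from different ears, but both are inoculated and share one animal's immune response. Occasional asymmetry is unlikely to create a sustained gap across groups and experiments. A plaque assay can miss small amounts of virus and says nothing about residual antigen or DNA, yet your wording is limited to detectable infectious virus. Weekly sampling blurs the date of clearance without reversing the order of events.

I would go ahead with that reading as planned. If counts remain well above mock after plaques become undetectable, I am fairly confident that the myeloid infiltrate outlasts detectable infectious virus, and the risk of these methods producing that pattern artificially looks low.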